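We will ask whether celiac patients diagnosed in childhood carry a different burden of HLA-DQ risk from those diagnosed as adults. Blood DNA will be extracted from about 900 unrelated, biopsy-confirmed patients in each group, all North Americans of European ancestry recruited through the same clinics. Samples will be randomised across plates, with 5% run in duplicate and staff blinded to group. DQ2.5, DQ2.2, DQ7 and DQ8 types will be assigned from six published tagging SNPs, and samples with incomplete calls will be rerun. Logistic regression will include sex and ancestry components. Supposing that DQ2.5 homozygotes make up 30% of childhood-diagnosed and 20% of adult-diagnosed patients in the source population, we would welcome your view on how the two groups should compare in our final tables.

Tagging SNPs do not read the DQ alleles directly. They rely on linkage disequilibrium between each marker and a particular DQA1–DQB1 haplotype, so the first question is whether that relationship carries over to these patients. The established celiac tags were developed and validated in European populations, where the relevant haplotypes are strongly conserved and DQ2.5 is tagged especially well. North Americans of European ancestry carry essentially the same haplotypes, and blood DNA is suitable material. The weaker tagging that can arise in other ancestries has little scope here.

Rare recombinant haplotypes will still cause some wrong assignments, which duplicates would reproduce. However, inherited marker relationships do not change with age at diagnosis, and both groups share ancestry and clinics. Similar errors in both would slightly shrink the difference. Even missing 5% of true homozygotes would give 28.5% against 19%, and erasing the gap would require about a third of the childhood homozygotes to be missed selectively. That is implausible. Differences in northern versus southern European ancestry are also unlikely to matter much after adjustment, provided the components come from genome-wide or ancestry-informative markers rather than these six SNPs.

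The final tables should therefore closely reflect the source population, with about 270 of 900 childhood-diagnosed patients and 180 of 900 adult-diagnosed patients classed as DQ2.5 homozygotes. That is a difference of 10 percentage points, with a rough 95% interval of 6 to 14, and an odds ratio near 1.7, with an interval of roughly 1.4 to 2.1. Adjustment for sex and ancestry should change this little, and power is ample. The remaining genotypes will together be correspondingly more common in adults, although their individual shares cannot be predicted from the figures given. The childhood-diagnosed group should show a clearly greater burden of the highest-risk genotype.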